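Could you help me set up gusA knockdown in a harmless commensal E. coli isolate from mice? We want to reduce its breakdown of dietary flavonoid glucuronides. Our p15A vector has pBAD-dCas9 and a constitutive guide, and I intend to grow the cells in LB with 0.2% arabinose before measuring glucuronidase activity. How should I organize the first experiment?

First find out whether you should induce at all. In BL21(DE3), 0.2% arabinose itself lowers GusA activity, while good guides give about 100-fold knockdown without it. Uninduced knockdown also occurs in other enteric strains, though it can be weaker, and arabinose interference is a risk to check in yours.

Grow no-guide and strong-guide strains with 1 mM p-nitrophenyl glucuronide, each with and without arabinose. Record growth and assay washed, permeabilized cells. If uninduced knockdown is weak, try very low doses, accepting one only if it improves knockdown and preserves no-guide activity. If it is strong, proceed without arabinose.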